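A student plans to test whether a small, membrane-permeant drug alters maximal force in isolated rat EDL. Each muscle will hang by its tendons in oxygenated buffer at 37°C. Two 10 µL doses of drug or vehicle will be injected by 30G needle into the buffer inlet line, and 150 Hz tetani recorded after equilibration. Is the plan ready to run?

Whenever a needle delivers a treatment just before a mechanical test, trace its path. A slender track through long working elements can cause a disproportionate loss, probably by disabling every element it meets. Thus two lengthwise 30G passes through a rat EDL remove about 30% of maximal specific force, chiefly at high frequencies, with or without 20 µL of saline.

That loss requires the needle to enter the muscle. Here it enters only the inlet line, and the drug reaches the fibers by diffusion. Nothing is punctured, so vehicle muscles should give the laboratory's usual force.

The plan is ready. Dose the buffer, allow equilibration, and compare drug with vehicle at 150 Hz.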